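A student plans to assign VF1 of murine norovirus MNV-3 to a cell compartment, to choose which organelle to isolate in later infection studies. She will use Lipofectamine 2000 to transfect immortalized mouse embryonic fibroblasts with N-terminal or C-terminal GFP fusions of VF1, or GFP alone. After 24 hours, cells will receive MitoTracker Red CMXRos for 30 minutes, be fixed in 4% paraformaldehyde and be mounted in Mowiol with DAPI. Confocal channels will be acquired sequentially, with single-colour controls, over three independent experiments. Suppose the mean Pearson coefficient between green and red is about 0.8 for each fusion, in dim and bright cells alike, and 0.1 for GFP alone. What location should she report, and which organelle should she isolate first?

Let's start with what the red channel marks. CMXRos accumulates in polarized mitochondria and survives paraformaldehyde fixation, so we have a sound reference. A Pearson coefficient of 0.8, against 0.1 for GFP alone, tells us that VF1 carries GFP to those structures. Sequential acquisition and single-colour controls take care of bleed-through.

Now we should ask whether the tag chose the destination. GFP is bulky, and it can mask a terminal targeting signal. But masking would usually make the two fusions disagree, or leave one diffuse. To fool us here, tags at opposite ends would both have to create the same false address, although GFP itself shows no preference for it. That is unlikely.

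Could we be seeing overexpression instead? If excess protein were spilling onto mitochondria or aggregating near them, we would expect the overlap to change with brightness. Dim and bright cells agree, so we have little reason to suspect that. Other viral proteins are absent, but they would have to override a strong intrinsic targeting signal to change our first choice of organelle, and nothing here suggests that they do.

So she should report that VF1 localizes to mitochondria, as measured with GFP fusions in transfected fibroblasts, and isolate mitochondria first. Confocal images cannot tell us which mitochondrial membrane or subcompartment holds it, but we don't need that for this decision. Blotting the fractions from infected cells for native VF1 will be the natural next step.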